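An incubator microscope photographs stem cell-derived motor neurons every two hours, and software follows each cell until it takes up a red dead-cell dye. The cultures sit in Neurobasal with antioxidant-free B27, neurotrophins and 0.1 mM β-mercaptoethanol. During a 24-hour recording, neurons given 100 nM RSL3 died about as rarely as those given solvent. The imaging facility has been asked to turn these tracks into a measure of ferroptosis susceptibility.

Each track ends in death or survival, so the surviving fraction is S = exp(−H), where H is cumulative hazard. Split H into background death, B(m), and drug-induced death, D(d, m), for dose d and medium m. Dividing by solvent survival gives R = exp(−D(d, m)).

The medium remains in that expression, however often you image. β-Mercaptoethanol (BME) can push D toward zero despite antioxidant-free B27, even though RSL3 targets GPX4 downstream of cysteine supply. Protected and resistant neurons then produce identical tracks, so m must be varied.

Image sister wells with and without BME, exchanging the medium completely and diluting drug in the matching medium. Check that solvent controls withstand withdrawal. Apply twofold RSL3 steps from 2 µM to under 1 nM, and calculate R at 24 hours against each medium's own control.

Protection equals EC50(with) / EC50(without), or a lower bound if R with BME never reaches 0.5. Read susceptibility without BME, and verify rescue by 1 µM ferrostatin-1. Not every laboratory finds this protection, so measure the ratio before assuming it.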